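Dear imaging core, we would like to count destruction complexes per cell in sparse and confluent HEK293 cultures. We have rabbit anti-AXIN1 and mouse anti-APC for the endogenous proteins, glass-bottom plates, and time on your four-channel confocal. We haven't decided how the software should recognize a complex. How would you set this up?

Dear colleagues, any rule based on two proteins coinciding will accept everything that holds both. That is risky in cells carrying a foreign protein able to stockpile them.

HEK293 constantly produces adenoviral E1B-55k, which can trap native AXIN1, APC, DVL2 and tankyrase in one perinuclear mass of 1–4 µm. Automatic thresholding could lock onto it, miss fainter foci and return about one "complex" at either density.

Its prominence varies from lab to lab, so please check with directly conjugated anti-E1B-55k. We won't classify by size or position. We'll segment that channel in three dimensions, fill the holes and list overlapping objects separately, then threshold the remaining foci as candidate complexes. Allow at least 100 cells per condition. To confirm the result, include an unrelated E1B-negative line, plus wells given control siRNA or either of two E1B-55k siRNAs, with depletion verified by immunoblot at about 72 hours.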